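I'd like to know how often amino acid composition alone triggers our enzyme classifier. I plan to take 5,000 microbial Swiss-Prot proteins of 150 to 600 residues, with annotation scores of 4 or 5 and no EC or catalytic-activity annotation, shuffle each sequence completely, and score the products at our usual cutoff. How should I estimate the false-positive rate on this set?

You are selecting material by the absence of a record, which ordinarily lets some true positives pass as negatives. A model that recognizes them then looks worse than it is. With intact Swiss-Prot proteins, however well annotated, I would grade the entries by their other evidence of catalysis and compare predictions across grades.

For that problem to arise, though, the sequences being scored must include real enzymes. Complete shuffling destroys the fold and the arrangement of catalytic residues, so whatever a parent protein did, its shuffled version can be treated as a nonenzyme.

Count every positive call as false. Shuffle each protein once with a recorded seed, divide the number flagged by 5,000, and attach a 95% binomial interval. Report that as the false-positive rate on shuffled sequences.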